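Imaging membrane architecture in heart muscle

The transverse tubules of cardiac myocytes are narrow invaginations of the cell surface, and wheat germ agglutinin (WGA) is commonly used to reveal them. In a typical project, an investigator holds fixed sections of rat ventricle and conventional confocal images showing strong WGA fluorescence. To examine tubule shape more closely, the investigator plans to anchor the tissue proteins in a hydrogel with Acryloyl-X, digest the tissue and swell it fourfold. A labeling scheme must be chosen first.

A probe must both bind its target and stay in the gel. WGA binds well, but its scarcity of lysines makes it a poor substrate for amine-directed anchoring. Initial fluorescence is therefore misleading, as is the roughly 50% retention familiar from antibodies.

The remedy is to copy the stain onto a polymerizable carrier. Lightly permeabilized sections are incubated overnight with biotinylated WGA (5–20 µg/mL), washed, and incubated overnight with acrylamide-modified streptavidin (10–20 µg/mL) in biotin-free buffer. They are washed again, anchored, gelled and digested. The carrier remains bound to the network even if the lectin escapes. Once the protease is removed, an overnight incubation with biotin-coupled fluorophore (1 µM) reveals the pattern, and the gel is washed and swollen. All these conditions need optimization.

The approach has worked in mouse brain, but results elsewhere are uneven. Readers should test it in heart against direct labeling and a lectin-free section. To quantify retention of the direct label, divide integrated, background-subtracted fluorescence after expansion by that before, using the same anatomical volume and microscope settings.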